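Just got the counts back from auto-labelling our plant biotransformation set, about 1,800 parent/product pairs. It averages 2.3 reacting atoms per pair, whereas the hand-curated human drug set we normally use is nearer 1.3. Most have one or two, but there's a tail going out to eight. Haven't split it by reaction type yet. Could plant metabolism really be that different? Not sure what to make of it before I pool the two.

I'd suspect the auto-labelling before the biology, so hold off pooling. Plant metabolism does differ, but a single hydroxylation or glycosylation should still label about one parent atom.

The likely causes, in order, are these:

- Some pairs span several steps, such as oxidation followed by glycosylation and malonylation. Split them where the intermediates are known, and otherwise set them aside.
- The atom mapping is wrong, particularly around sugars, symmetric groups or changed tautomers. Standardise both structures identically and remap. If the script uses RXNMapper, try maximum common substructure (MCS) alignment or LocalMapper. RXNMapper can label extra atoms when pairs omit co-reactants, probably because it maps existing atoms onto the added ones.
- The conventions differ, with the script marking both ends of a changed bond where your curators marked one atom. Recode to the human convention.
- Some are real multi-atom reactions, such as cyclisations and rearrangements. Keep those only if the model needs to predict them.

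The quickest test is to run the same labeller on your hand-curated human pairs. Count exact matches separately from partial ones, which can hide extra atoms. If it returns well above 1.3, the script is responsible, and the disagreements show you why. If it matches, group the plant pairs by formula change and draw about 30 with four or more labels, plus ten with two. Scattered labels on unchanged atoms, or parent oxygens mapped into a new hydroxyl or sugar, indicate bad mapping, while several sensible sites indicate multiple steps.

If the tail resists fixing, pool only the clean single-step pairs with a source flag, and check that performance on held-out human compounds doesn't fall.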